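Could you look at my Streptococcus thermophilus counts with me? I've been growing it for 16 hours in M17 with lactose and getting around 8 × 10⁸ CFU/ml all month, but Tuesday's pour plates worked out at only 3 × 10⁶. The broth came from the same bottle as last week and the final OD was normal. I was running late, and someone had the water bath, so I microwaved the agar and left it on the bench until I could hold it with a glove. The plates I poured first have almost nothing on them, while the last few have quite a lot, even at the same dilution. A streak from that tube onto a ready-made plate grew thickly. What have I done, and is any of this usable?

You almost certainly killed the cells with hot agar. Through a glove, a bottle can feel comfortable at 65 to 70°C, which is too hot even for S. thermophilus. The agar cooled as you worked, so more cells survived in the later plates. The normal OD and thick streak both suggest that the culture was fine.

None of Tuesday's counts are usable, including the last plates, since you can't tell how much killing still occurred there. Record the run as a plating failure and keep the OD reading. Other work done with that culture probably stands, provided it doesn't depend on an exact count. If the tube went into the fridge, replating within a day or two will give a rough figure, but use a fresh 16 hour culture for anything you'll report.

Next time, melt the agar completely and hold it at 45 to 47°C for at least 30 minutes, or longer for a large bottle. If the bath is taken, use a tub of water with a thermometer, topped up from a kettle, and swirl the bottle occasionally. Let it cool a little on the bench first so the glass doesn't crack. Pour about 15 ml onto each 1 ml sample, mix straight away and incubate as usual.

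When you're short of time, spread 0.1 ml on ready-made lactose M17 plates instead. At your usual density, the 10⁻⁶ dilution should give about 80 colonies, so plate that and the dilutions on either side in duplicate.

For the repeat, make pour and spread plates from the same dilution series. If both return to around 8 × 10⁸, the matter is settled. If only the pour plates stay low despite a measured temperature, use a fresh bottle of agar, since repeated or prolonged heating damages the medium.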